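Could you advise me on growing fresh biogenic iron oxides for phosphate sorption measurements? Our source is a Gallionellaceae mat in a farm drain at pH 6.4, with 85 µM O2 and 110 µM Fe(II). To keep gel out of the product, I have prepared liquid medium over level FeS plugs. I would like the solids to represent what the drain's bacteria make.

A quick harvest could credit the drain's bacteria with solids from a poorly enriched culture, because cells sink with their oxides onto nearly anoxic FeS. Instead, cast a plain agarose base and set the FeS plug slantwise on one side, leaving a bare shelf. Add liquid matching the drain's major ions, under air. In sterile tubes, adjust plug size or liquid depth until the shelf approaches 85 µM O2 and 110 µM Fe(II). Collect only shelf solids. This application is untested, so check enrichment by qPCR and include uninoculated controls.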